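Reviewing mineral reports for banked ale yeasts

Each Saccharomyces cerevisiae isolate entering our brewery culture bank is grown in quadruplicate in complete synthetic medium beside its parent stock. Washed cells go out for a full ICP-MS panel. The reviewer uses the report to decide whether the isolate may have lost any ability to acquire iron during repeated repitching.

1. Flag high molybdenum, low iron or low copper, starting at 3.5 robust standard deviations from the parent median. Faulty uptake can raise Mo while Fe, Cu, Co, Mn and Zn look normal, although some labs see Fe or Cu drop.
2. Include fet3Δ and iron-limited parent controls, because the Mo-only pattern rests on one synthetic-medium screen and ale strains may differ.
3. Treat high Mo as possible iron deficiency. Test chelator sensitivity and rescue with iron or copper, since uptake requires copper.
4. Plate on glycerol, because mitochondrial failure is the main alternative.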